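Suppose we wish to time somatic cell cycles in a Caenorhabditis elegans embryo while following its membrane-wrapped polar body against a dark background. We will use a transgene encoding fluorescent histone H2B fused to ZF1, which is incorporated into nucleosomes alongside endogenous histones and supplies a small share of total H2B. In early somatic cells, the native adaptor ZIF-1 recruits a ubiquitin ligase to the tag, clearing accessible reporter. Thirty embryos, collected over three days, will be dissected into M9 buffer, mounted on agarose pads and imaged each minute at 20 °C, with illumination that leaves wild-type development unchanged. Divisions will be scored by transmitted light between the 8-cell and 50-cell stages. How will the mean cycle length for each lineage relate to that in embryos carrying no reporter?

For the reporter to alter timing, its presence or removal would have to disturb chromatin or the cell cycle machinery. Since it sits in nucleosomes, we might ask whether the recruited ligase could also destroy neighbouring untagged histones. Substantial histone loss could indeed slow replication and division.

However, the proteasome generally extracts and degrades the subunit carrying the ubiquitin chain, leaving its partners behind. The reporter also supplies only a small share of H2B, so most nucleosomes contain no tag. Even if an adjacent histone were occasionally lost, the embryo has a large maternal supply of histones and their mRNAs, and is already assembling new chromatin at every S phase. Losses on this scale should not limit replication.

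The illumination is harmless, and scoring by transmitted light keeps divisions visible as somatic fluorescence fades. The polar body stays bright because its membrane separates its reporter from ZIF-1.

Mean cycle length in each lineage should therefore be essentially the same as in embryos without the reporter at 20 °C.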